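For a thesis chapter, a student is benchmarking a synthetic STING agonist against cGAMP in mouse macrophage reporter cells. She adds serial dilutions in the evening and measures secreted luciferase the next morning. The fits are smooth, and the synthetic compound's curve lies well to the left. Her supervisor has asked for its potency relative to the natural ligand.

Most people would divide the overnight EC50 values. But signal is roughly secretion integrated over time, so slowly acting doses catch up later, dragging that compound's EC50 downward, sometimes a hundredfold.

If each EC50 falls by S = early/late, then EC50_cGAMP/EC50_synthetic is multiplied by S_synthetic/S_cGAMP. Time cancels only when the shifts match.

She should therefore fit complete 8-hour and 24-hour curves in independent repeats, check on a log scale whether that multiplier departs from one, and compare phospho-STING onset at equally effective doses. A drifting ratio must be quoted separately for each time.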